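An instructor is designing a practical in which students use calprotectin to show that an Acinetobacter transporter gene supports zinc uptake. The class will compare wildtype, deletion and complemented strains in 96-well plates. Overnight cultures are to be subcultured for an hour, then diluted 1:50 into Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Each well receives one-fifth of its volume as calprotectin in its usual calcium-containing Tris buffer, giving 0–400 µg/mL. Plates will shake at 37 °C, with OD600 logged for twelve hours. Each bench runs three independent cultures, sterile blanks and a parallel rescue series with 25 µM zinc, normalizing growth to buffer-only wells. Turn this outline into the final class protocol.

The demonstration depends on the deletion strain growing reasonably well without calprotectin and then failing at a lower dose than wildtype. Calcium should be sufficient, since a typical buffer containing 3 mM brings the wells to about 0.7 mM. It also depends on zinc being the metal that runs out first, so what else will the wildtype lack? Calprotectin withholds manganese too, and the recipe restores iron after Chelex but no manganese. A working zinc transporter cannot relieve that shortage, so all three strains could fail together and hide the defect.

At about 24 kDa and one manganese per heterodimer, the top dose binds roughly 17 µM. The final protocol should therefore include MnCl₂ at 25 µM final in every well, with zinc added only to the rescue series. Results vary between laboratories, so the instructor should first run one plate with and without manganese, confirming that it is tolerated and separates the strains.

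Students then subculture, dilute and dose with 0–400 µg/mL calprotectin as outlined, keeping three cultures and sterile blanks. They inspect the twelve-hour raw curves before normalizing each strain to its buffer-only wells. Greater inhibition of the mutant, corrected by complementation and zinc, would support a role in zinc uptake.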